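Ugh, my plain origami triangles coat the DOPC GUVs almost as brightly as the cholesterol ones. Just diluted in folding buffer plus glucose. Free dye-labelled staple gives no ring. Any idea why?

It's most likely the magnesium in your folding buffer, which bridges DNA to PC headgroups when there's little monovalent salt. An origami makes many weak contacts at once, so it sticks where a single staple can't.

Try about 5 mM MgCl₂ with 150 to 300 mM NaCl, adjusting the glucose to match the osmolarity inside the GUVs. At the higher salt you'll probably need to grow them in stronger sucrose. For a quick test, add osmotically matched NaCl to a coated sample. The plain rings should fade within about half an hour while the cholesterol ones remain.

If they persist, exchange the triangles into magnesium-free buffer with about 500 mM NaCl, rematching the sucrose. Not every origami tolerates this, so check by AFM that they stay folded. Alternatively, use fresh DOPC with 5 to 10% DOPG to repel the DNA, keeping magnesium low. If that fails too, try fewer or more hydrophilic dyes, since clustered hydrophobic ones can act as anchors.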